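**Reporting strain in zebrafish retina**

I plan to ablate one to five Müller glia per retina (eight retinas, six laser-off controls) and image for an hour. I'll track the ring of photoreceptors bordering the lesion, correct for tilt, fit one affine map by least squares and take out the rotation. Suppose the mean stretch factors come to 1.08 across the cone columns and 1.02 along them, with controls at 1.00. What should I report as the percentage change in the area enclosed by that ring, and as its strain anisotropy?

Let's draw the ring as a circle with a radius of roughly 10 μm. The fitted map moves its edge outward by about 0.8 μm across the columns and 0.2 μm along them, turning it into an ellipse. Its area scales by the determinant of the map, which is 1.08 × 1.02 = 1.1016 if those directions are the principal axes.

We should ask whether one uniform map can represent cells that move unevenly around a lesion. Displacement does fade with distance, but we are tracking a single ring, so our cells all sit at similar distances. For points spread reasonably evenly around it, the fit captures the overall expansion and elongation, while the leftover bumps and dents cancel in the area to first order. Residuals of even 0.3 μm would contribute on the order of (0.3/10)², or 0.1%, against a 10% signal. We would need very lopsided sampling or residuals of a few micrometres to change the reading, and neither is likely for a complete ring moving this little.

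We might also worry about shear, or about multiplying means when we really want the mean of the products. A shear of 0.02 subtracts only 0.0004 from the determinant, and perfectly correlated variation of 0.03 in both stretches adds only 0.0009. Both are negligible, and with controls at 1.00 we have no baseline change to subtract.

So we report an increase in enclosed area of about 10% (10.2%), with strains of 8% across the columns and 2% along them. The strain anisotropy, defined as their difference, is 0.06, or 6 percentage points, with the greater stretch across the columns. We should state that definition, since the same result can also be expressed as a stretch ratio of about 1.06.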